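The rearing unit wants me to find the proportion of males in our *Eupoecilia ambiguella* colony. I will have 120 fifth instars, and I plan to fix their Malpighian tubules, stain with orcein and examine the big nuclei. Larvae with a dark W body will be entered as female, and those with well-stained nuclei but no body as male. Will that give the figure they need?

The entry to think about is "male", since it depends on an absence. That goes wrong when the female's body fails to keep pace with nuclear growth. In fifth-instar *Lobesia botrana*, it is tiny and some female nuclei look just like male ones, and *Grapholita molesta* has a milder version of the same thing. With either, I would want third instars for a clearer view. With an unfamiliar species, I would compare late-stage slides with gonads before trusting them.

But this colony is *E. ambiguella*, whose females retain one large body even in highly polyploid nuclei. A fifth-instar female will be conspicuous, so a good preparation without a body is reasonable evidence of a male. Sharing vineyards and a family with *L. botrana* does not alter that, and I have no reason to request younger animals.

I'll give the tubules a short Carnoy fixation, stain in 1.5% lactic acetic orcein and remake any pale slide as usual. Then I'll enter the well-stained negatives as male and report their share of the total.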